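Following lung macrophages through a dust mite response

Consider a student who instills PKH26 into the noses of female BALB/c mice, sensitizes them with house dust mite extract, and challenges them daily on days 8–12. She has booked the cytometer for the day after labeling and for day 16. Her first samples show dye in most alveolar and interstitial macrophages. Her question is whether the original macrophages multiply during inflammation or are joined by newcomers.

Add harvests of labeled, allergen-exposed mice on day 9 and on day 12 or 13, and look for dye in their dendritic cells. These cells can turn positive temporarily during challenge and be mistaken for resident macrophages. Both booked sessions could miss the episode, as could saline animals or a check of monocytes and granulocytes alone.

Use three or four mice per group, with labeled saline controls and an undyed allergic mouse for background. Keeping one panel throughout, distinguish dendritic cells from macrophages with CD64 and MerTK before examining dye. For every population, give the number labeled and that number divided by the gate total. Specificity holds if non-macrophages remain close to controls. Otherwise, tighten the macrophage gates and seek support beyond the dye, such as Ki67 for proliferation. The timing rests on sparse evidence, so a single clean day is inconclusive.

The interstitial staining should be measured rather than treated as a mistake, although it may include stray alveolar cells. Around a fifth of either compartment may start unlabeled, so each needs its own baseline.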